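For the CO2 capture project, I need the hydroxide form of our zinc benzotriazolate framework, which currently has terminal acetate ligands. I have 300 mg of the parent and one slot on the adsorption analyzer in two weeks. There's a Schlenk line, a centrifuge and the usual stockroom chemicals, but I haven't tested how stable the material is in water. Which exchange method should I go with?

Go with bicarbonate exchange followed by heating, which generates zinc hydroxide sites without strong base. First soak 20 mg in 0.1 M aqueous sodium bicarbonate overnight and check that its powder pattern survives.

If it does, treat 150 mg with 15 mL portions, refreshing four or five times over two days, until digestion NMR shows essentially no acetate. Wash well with water, exchange into methanol, and heat under vacuum at 100 °C overnight to drive off CO2. Store it under nitrogen and degas again at the analyzer, since it recaptures CO2 from air.

If water damages it, try roughly one equivalent of tetrabutylammonium hydroxide per acetate in methanol on another 20 mg, though this can leave methoxide. Aim to finish by day nine, leaving time to repeat with the reserve.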